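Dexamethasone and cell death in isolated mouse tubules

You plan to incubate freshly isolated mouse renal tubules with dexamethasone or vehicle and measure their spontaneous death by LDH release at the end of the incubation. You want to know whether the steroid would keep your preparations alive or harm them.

Released LDH accumulates as cells die, so one sample shows only which group is ahead at that moment. The order can change. In a human kidney tubular line, dexamethasone pretreatment raises erastin-induced death above vehicle at 16 h but lowers it at 24 h. Whether mouse tubules do anything similar needs checking.

Split each of three independent preparations between steroid and vehicle. Sample when death begins and again when vehicle death is extensive, expressing LDH as a percentage of the total after lysis. Report each direction, and judge the steroid on both.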